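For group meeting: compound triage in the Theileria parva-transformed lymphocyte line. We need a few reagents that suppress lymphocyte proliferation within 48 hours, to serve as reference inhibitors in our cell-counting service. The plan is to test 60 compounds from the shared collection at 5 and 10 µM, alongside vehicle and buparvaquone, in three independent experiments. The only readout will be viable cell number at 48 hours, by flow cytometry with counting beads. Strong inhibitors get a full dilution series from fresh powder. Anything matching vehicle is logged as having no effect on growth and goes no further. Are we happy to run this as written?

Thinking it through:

What must this screen deliver? It needs a few compounds that reliably lower the cell count at 48 hours. It does not need to find every active compound or explain how each works.

Could the cells hide an effect? These lymphocytes grow quickly, use up nutrients and acidify their medium. If vehicle wells level off early, weakly inhibited wells could catch up. But a strong inhibitor should still stand out over two days at ordinary seeding densities. The cells might also soak up or break down a compound. Would I regret losing it? No, because something that fades at 10 µM would make a poor reference.

What about the parasite? It drives proliferation, and its signals take time to fade after it is damaged. A slow antiparasitic compound could therefore match vehicle, and even buparvaquone may give only partial suppression. But slow compounds fall outside your stated need.

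Could an unchanged count conceal faster division balanced by more death? It could, and a low count likewise cannot separate arrest from killing. That would matter for a claim about mechanism. For a counting service, net viable cell number is the property you want. I read the log entry as applying to these doses at this time point.

Could the count itself mislead me? These cells can clump, but routine resuspension and singlet gating keep that problem small. Beads correct for the volume acquired. Three independent experiments guard against chance hits. The dilution series from fresh powder should expose hits caused by mislabelled or contaminated shared stocks.

None of these risks is likely to spoil the choice of reference inhibitors for this line, and I am fairly sure of that. Yes, I am happy to run it as written.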